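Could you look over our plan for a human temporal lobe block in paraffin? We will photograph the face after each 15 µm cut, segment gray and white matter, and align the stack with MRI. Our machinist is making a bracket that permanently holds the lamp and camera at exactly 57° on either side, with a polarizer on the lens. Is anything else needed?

The permanent lamp mount is what needs changing. Exactly at Brewster's angle, you isolate the surface but record mostly knife lines. Make the lamp adjustable, retain the camera position and s-passing polarizer, and raise the lamp a few degrees, aiming downward. Compare offsets on one face, since the evidence is qualitative and establishes no standard value. Lock in the best contrast, tolerating some stripes and backing off if buried tissue appears. Then identify gray and white matter anatomically, because moving the lamp can invert their brightness.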